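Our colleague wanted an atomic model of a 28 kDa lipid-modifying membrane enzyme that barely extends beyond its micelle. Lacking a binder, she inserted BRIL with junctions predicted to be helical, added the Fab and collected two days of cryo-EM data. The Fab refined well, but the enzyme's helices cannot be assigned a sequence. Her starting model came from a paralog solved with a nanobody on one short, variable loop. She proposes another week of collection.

Maps like this arise when BRIL junctions bend, so aligning the Fab smears the enzyme. She needs rigidity more than additional images. If her equivalent loop is similar in length and dispensable, she should replace it with the paralog's whole epitope segment and supporting residues, in register and without linkers. She should then adapt that nanobody's framework to bind the universal Fab, NabFab, and add both, along with the elbow-stiffening nanobody. This approach is unproven outside one carrier, so she should verify activity and look for enzyme side chains in a pilot map.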